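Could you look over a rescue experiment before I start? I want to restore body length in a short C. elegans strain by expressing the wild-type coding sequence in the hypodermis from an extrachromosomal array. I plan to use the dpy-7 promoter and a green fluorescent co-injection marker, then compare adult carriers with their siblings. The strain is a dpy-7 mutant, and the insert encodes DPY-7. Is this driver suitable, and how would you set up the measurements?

Yes, it is suitable. Collagen promoters call for care when you are rescuing the Smad gene sma-3 from arrays. There, a rol-6 construct can fail alone yet help alongside pharyngeal constructs, and results vary enough between labs that people should compare their own drivers. Your insert is the DPY-7 cuticle collagen under its own promoter, which reliably rescues dpy-7 mutants. You can follow the ordinary procedure without an elt-3 version or a mixture of drivers.

1. Sequence the plasmid to confirm the promoter, coding region and 3′ untranslated region.

2. Inject young adult mutants with a modest amount, such as 5 ng/μL, together with your marker and enough carrier DNA to reach about 100 ng/μL in total. Prepare marker-only lines as a control.

3. Pick fluorescent offspring to separate plates and establish at least three independent, healthy lines that transmit the array.

4. Set up short, timed egg lays for each line, the uninjected mutant and wild type. Grow them together at 20°C with plenty of food.

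5. Pick fluorescent and non-fluorescent siblings at the L4 stage and image them a day later, so that you compare adults of the same stage. About thirty per group is a sensible starting number.

6. Trace each midline from nose to tail on calibrated images, with identities hidden. Score body shape too, since rescued animals should lose their stout appearance.

7. Compare carriers with siblings within each line, then see how close they come to wild type. Treat independent lines as your replicates. Arrays are mosaic, so some variation among carriers is normal.

If a line looks sick, replace it or reinject at a lower concentration. When carriers approach normal length and shape in several lines while marker-only animals stay dumpy, call it rescue. Go ahead with the dpy-7 promoter as planned.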